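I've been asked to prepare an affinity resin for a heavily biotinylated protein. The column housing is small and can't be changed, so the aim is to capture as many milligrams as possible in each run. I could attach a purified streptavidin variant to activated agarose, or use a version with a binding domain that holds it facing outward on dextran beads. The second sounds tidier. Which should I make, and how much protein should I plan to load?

Space is what I'm short of, so I need capacity per millilitre. Orientation appeals because each ligand may work better, but that tells me nothing about how many ligands the beads will carry.

The case to reason from is bovine serum albumin (BSA) with about twelve biotins. Streptavidin mutein M18 amine-coupled to Affi-Gel 15 holds about 1 mg of it per ml. Sephadex G-100 saturated with the oriented fusion M18-L-DBD holds about 0.5 mg. Assuming complete chemical coupling, the fusion catches about 1.5 times as much per tetramer but supplies only a third as many tetramers. Adding more fusion won't help once the beads are full. Its anchors may take up surface, or the pores may exclude it, but the reason is unsettled.

My protein and supports could rank differently, so I'll take dense amine coupling as my starting point and verify it.

First, I'll get each candidate's ligand density, counting a tetramer as one ligand. I need the actual figure, since commercial streptavidin Sepharose can be about as sparse as the fusion resin.

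Second, I'll estimate capacity in mg/ml as density in nmol/ml × targets bound per ligand × target mass in kDa ÷ 1,000, and rank by that product.

Third, I'll couple 1 mg of purified M18 per ml of Affi-Gel 15 in amine-free buffer, block the remaining reactive groups and wash.

Fourth, I'll overload a small bed and a ligand-free blank with my protein for the contact time I intend to use. Input minus flow-through and washes gives the amount retained. Subtracting the blank and dividing by bed volume gives capacity. I'll assay the eluate as well, because bound protein doesn't always come back.

I'll make the densely coupled agarose first and set the working load below its measured capacity.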